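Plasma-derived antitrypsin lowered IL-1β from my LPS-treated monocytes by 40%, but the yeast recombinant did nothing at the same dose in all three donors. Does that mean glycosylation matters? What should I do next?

It might, but the two preparations differ in more than their glycans, and antitrypsin does not need glycans to inhibit elastase. I would work through these possibilities in order.

1. The recombinant may be less active, since nonglycosylated antitrypsin aggregates more readily and can also be oxidized or cleaved. Titrate both against elastase and run native and SDS gels. If it is damaged, use a fresh lot or isolate the monomer. Match doses by active molarity, allowing for about 44 kDa without glycans versus 52 kDa for plasma protein.

2. Yeast glucans or endotoxin may boost IL-1β and mask suppression. Test each protein without LPS, and mix the two with LPS. If the recombinant stimulates alone or cancels the suppression, repurify it or change supplier.

3. The plasma product's effect may come from excipients, bound lipids or copurified proteins. Exchange both into the same buffer and test the plasma product's filtrate too. Lipids and proteins need further purification to exclude.

Start with the elastase assay and gels, which take a day, then repeat at roughly 0.1, 0.5 and 2 mg/mL with a viability readout. Check the datasheet too, as yeast products can be nonglycosylated or carry high-mannose glycans.

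If the difference survives, compare plasma protein treated with PNGase F under native conditions against a mock digest, confirming glycan removal and retained elastase inhibition. Losing suppression then would be good evidence for glycosylation.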